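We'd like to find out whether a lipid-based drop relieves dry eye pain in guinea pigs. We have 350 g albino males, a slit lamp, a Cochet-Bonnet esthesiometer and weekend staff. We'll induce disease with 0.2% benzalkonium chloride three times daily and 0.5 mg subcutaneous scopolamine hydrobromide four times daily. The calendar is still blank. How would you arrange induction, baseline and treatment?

Start from the fact that you'll score relief as reduced responsiveness, which your method of causing disease can also produce. Whenever injury and benefit move a readout the same way, you need to know which stage the injury has reached before interpreting it.

In your model, touch responses nearly vanish around day 10, probably from acute corneal injury. A drop given in the preceding days could look like a powerful analgesic in a before-and-after comparison, or you might decide the nerves were gone for good.

The numbness passes, and by day 21 the cornea is hypersensitive even with dosing unchanged. Record sensitivity before induction, include saline controls, and agree on veterinary monitoring and humane endpoints. On day 21, count spontaneous blinks first, then shorten the filament from 60 mm in 5 mm steps until two of three touches evoke blinking. Randomize hypersensitive animals whose dry eye persists and whose edema and ulcers have largely settled. Give your drop or vehicle on days 22–35, and keep both inducing agents running to the end.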